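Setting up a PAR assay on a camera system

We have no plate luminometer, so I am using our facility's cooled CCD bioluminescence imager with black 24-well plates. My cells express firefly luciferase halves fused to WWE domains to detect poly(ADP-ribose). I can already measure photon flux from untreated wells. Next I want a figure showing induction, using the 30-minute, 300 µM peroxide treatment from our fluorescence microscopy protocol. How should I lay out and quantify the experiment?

Give most of the plate to lower peroxide doses. A treatment that suits fluorescent probes can suppress this luciferase reporter, whose response at 30 minutes grows from around 12.5 µM to only about 50 µM. At 300 µM, cells containing plenty of PAR may look no brighter than controls. The loss occurs in the sample, so a camera is affected just as a luminometer is, and longer exposures will not restore the induction.

1. Obtain a matched line with the R163A substitution in the WWE domain attached to the N-terminal luciferase half. That domain cannot bind PAR, so the line tracks other influences on light output. Ideally, each line expresses its two halves from one T2A-linked vector.
2. Seed both lines the previous day. Scale the usual 5,000–20,000 cells per 96-well-plate well by growth area, which is about sixfold for your plates. Aim for eight replicates across plates, with vehicle wells on each.
3. Treat for 30 minutes with 0, 3.1, 6.25, 12.5, 25, 50, 100 or 200 µM peroxide, keeping volumes equal.
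4. Remove the treatment, add medium with 150 µg/mL D-luciferin, and image after four minutes. Use fixed settings that do not saturate the camera.
5. Draw equal regions over the wells and subtract background. For each line and dose, divide average flux by that line's average vehicle flux.
6. Plot both curves together. Where the sensor brightens and the mutant holds steady, you are seeing PAR. Where both darken, you are seeing interference, possibly oxidative, although the mechanism is unsettled.
7. Make your figure at a dose on the upward slope. At that dose, check that inhibiting PARP dims the sensor and inhibiting PARG brightens it.

Treat 50 µM as a starting estimate, since it derives from a single cell line. Your cells, density and medium may move the peak, and the series in step 3 will show where it lies.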